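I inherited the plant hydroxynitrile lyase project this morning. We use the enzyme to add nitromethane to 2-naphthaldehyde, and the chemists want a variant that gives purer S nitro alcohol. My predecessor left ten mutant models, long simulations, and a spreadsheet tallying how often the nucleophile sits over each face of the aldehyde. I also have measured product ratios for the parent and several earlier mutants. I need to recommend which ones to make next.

That naphthyl sits directly on the attacked carbon. Its clashes and orbital alignment may only matter once the bond is forming, so even converged tallies could point the wrong way. I need both transition states. I'll cut 300–350 atom pocket clusters, optimize with B3LYP-D3(BJ)/6-31G(d,p), and add zero-point and SMD (dielectric 4) corrections to 6-311+G(2d,2p) energies. Taking ΔΔE as R minus S gives ee ≈ tanh(ΔΔE/2RT). The precedent is thin and comes from another enzyme, so I'll first check energies and tallies against known variants of both preferences, then favor large positive gaps.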